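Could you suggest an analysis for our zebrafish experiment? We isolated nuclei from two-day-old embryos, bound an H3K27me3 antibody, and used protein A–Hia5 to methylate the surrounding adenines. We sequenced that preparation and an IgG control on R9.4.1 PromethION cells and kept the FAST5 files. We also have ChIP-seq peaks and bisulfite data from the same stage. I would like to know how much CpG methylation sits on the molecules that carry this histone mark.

The decision that matters most is which program reads your CpGs. Use Nanopolish or nanoHiMe, and score the adenines separately. Megalodon's all-context model is tempting because it outputs both modifications, but nearby 6mA alters the current and can leave its CpG calls little better than guesses on heavily labelled DNA. Your H3K27me3 molecules would suffer most. The other two programs use hidden Markov models that tolerate the change, even though Nanopolish has no representation of 6mA.

1. Basecall both samples with Guppy's standard high-accuracy model, and map them to the zebrafish genome with minimap2.
2. Link reads to signal with `nanopolish index`, then run `nanopolish call-methylation`. Each score is a log-likelihood ratio (LLR), the natural log of how much likelier the signal is with methylation than without.
3. Accept LLR ≥ 1.5 as methylated and LLR ≤ −1.5 as unmethylated. Compute fractions from these accepted calls only, remembering that tightly spaced CpGs share a score.
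4. Detect 6mA with nanoHiMe in windows of about 50 bp. Smaller windows cost accuracy, and you will not get individual adenines.
5. Try a range of 6mA cutoffs, taking LLR 32 as a strict first choice. At each, divide the fraction of positive windows within your peaks by the same fraction for IgG. Choose a cutoff that gives good enrichment while keeping enough windows.
6. Merge the tables on read identifier and coordinate, then summarise CpGs in the marked stretches.
7. Compare pooled CpG fractions with bisulfite inside and outside the domains, using both correlation and mean signed difference. A whole-genome figure can conceal local trouble.

Support for this advice comes from nanoHiMe's developers and covers a single Megalodon model on R9.4.1, so treat that last step as your test of whether it holds in your embryos.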